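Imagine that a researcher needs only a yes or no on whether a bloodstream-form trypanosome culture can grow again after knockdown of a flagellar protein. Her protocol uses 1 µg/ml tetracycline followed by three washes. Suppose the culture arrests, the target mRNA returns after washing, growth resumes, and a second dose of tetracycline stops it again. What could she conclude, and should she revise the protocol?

A growth curve rises after washout when some cells are free of knockdown and able to divide. Had hers stayed flat, leftover inducer would be a possible explanation, and titrating doxycycline to the lowest fully arresting dose would be worth trying. Here, restored mRNA shows that silencing ended, rising counts show that the culture can grow, and renewed arrest weighs against resistant mutants. Her question does not depend on what fraction of cells recovered. The washes therefore did all she needed, and she should keep her protocol and report that the culture can regrow.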